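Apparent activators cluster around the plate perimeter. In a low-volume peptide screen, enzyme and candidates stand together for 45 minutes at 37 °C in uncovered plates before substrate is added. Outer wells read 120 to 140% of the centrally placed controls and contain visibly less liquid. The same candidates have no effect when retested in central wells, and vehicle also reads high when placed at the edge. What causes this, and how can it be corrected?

This is almost certainly an evaporation edge effect. Outer wells lose water fastest during the uncovered incubation, which concentrates the reaction and changes the optical signal. The high edge vehicle and negative central retests show that these candidates are not activators.

To correct it:

- Seal the plate during preincubation, pressing firmly around the perimeter, and spin briefly before opening to recover condensate. Use an optical seal for long reads.
- Fill the outer ring with buffer and leave it unused, or two rings on a 384-well plate.
- Incubate in a prewarmed, humidified box, without stacking plates.
- If losses persist, increase the volume, shorten preincubation to 15 minutes or work at room temperature, checking that a reference inhibitor keeps its potency.

Verify the fix with a plate containing enzyme, vehicle and substrate in every assay well. Aim for edge and center means within about 5 to 10%. If volumes hold but the pattern remains, suspect a temperature gradient and prewarm both plate and reagents.

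For the repeat screen, distribute controls across the plate and put replicates in different positions. Retest all the perimeter candidates, including those that looked inactive, because a 20 to 40% boost could have hidden real inhibitors.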